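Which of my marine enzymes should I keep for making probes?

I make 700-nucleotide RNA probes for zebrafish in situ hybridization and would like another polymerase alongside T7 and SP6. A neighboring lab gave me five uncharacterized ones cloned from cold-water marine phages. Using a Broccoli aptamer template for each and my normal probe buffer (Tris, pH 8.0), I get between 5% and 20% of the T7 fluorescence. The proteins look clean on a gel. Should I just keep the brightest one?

Keep all five until you have tried them at pH 6.5. So far you know which one best tolerates your probe buffer. An unfamiliar phage polymerase can have a steep activity peak near 6.5 and give only a half to a sixth of its best output under T7 conditions. It may still look poor at 7.0, so a small nudge downward is not an adequate test.

Start by checking the templates. Align the regions upstream of several genes from each phage and use their consensus as its promoter. Taking a set length ahead of the capsid gene sometimes loses part of it.

Next, put the Tris away, as it barely buffers at 6.5. Prepare 40 mM MES at 6.5 and HEPES at 7.5, plus MES at 6.0 and HEPES at 8.0 if you can. Check the pH at incubation temperature with nucleotides and magnesium already in. Trying both buffers at about 6.8 will show whether the chemical itself matters. Run everything beside T7 at 37 °C and, given the cold-water origin, repeat the pH pair at something like 25 °C.

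Anything faint but working deserves half-unit steps from 6 to 9 before you bin it. Widen the series if it peaks at either end, and only then fine-tune promoter, temperature and magnesium.

Broccoli's brightness depends on pH, so dilute the finished reactions into the same neutral dye solution. Subtract blanks, then express each enzyme's highest value as a fraction of T7's highest.

Finally, make a real probe with your labeling mix, purify it and run a denaturing gel. Choose on micrograms recovered times the proportion at 700 nucleotides. Should double-stranded byproducts concern you, compare them with T7's at equal pH.

Nobody knows yet how widespread this acid preference is, as the evidence is slim. Your own curves will settle it for these five.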